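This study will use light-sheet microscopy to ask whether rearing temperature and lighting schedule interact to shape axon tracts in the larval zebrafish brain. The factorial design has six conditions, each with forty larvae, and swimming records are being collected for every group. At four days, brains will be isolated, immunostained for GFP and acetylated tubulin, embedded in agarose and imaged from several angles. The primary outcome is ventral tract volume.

Because hand dissection of 240 paraformaldehyde-fixed larvae would consume roughly twenty hours, each group will be anesthetized and fixed overnight at 4°C in 2% trichloroacetic acid in PBS with 1% Triton X-100. Washed larvae will receive 1 mg/mL collagenase in PBS for 10–20 minutes, until they start separating. Further washing and gentle swirling will liberate intact brains in bulk. Both immunostains tolerate this fixative, although certain other antigens and bright-field detail do not. Yield remains unquantified, so a small preliminary batch will be checked for brain recovery and tract continuity.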